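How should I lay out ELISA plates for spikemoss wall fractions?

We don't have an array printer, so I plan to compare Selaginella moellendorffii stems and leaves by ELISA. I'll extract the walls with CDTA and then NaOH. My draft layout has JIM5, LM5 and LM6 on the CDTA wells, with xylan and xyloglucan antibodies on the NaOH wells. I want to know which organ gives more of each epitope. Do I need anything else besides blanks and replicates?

You need NaOH wells for all three pectin antibodies. In this spikemoss, homogalacturonan, galactan and arabinan signals can come mainly from the alkali extract. A well can only show what was in the liquid used to coat it, so your layout could miss most of the signal just as an array would, although the exact proportions may differ on plastic.

Include JIM5 in that change. Alkali removes methyl esters, but JIM5 still binds the NaOH extract of this plant.

Here is how I would run it.

1. Weigh out 10 mg of alcohol-insoluble residue per sample, keeping some extra aside. Extract with 50 mM CDTA at pH 7.5, then with 4 M NaOH plus 0.1% v/v NaBH4. Keep the pellet.

2. Neutralize the alkali extract, and coat wells with a dilution series of each fraction. Include wells that will receive no primary antibody.

3. Put JIM5, LM5 and LM6 on both fractions. Your xylan and xyloglucan antibodies can stay on NaOH, which gives almost all their signal in this species.

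4. Try LM19 next to JIM5 on the NaOH wells. It recognizes unesterified homogalacturonan and may reveal some that JIM5 misses. If it alone binds, use it there.

5. Compare the organs antibody by antibody, using absorbances below saturation and equal starting wall mass.

6. If a signal surprises you, pretreat coated wells with increasing amounts of an enzyme specific to that polymer, and look for a decline relative to buffer-treated wells.

High absorbance doesn't mean you recovered most of the pectin. Most pectic sugars can remain in spikemoss walls after a full day in each solvent. Before calling either organ pectin-poor, assay galacturonic acid in the starting material, extracts and pellet.

Redraw the layout with both fractions under every pectin antibody, even if it takes another plate.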